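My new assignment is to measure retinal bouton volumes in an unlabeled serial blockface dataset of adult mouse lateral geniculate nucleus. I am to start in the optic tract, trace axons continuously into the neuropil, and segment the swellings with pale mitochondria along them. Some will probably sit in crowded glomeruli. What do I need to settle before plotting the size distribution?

Could anything else slip into this sample? If I were picking boutons out of the neuropil by appearance, it could, since interneuron dendritic terminals in this tissue overlap retinal ones in volume and some are pale. With results varying from lab to lab, I would then check how many of mine received synapses.

But each of my boutons will be connected to an axon from the optic tract. A terminal arising from a dendrite cannot enter that set. I'll segment the swellings and plot their volumes with no additional screen.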